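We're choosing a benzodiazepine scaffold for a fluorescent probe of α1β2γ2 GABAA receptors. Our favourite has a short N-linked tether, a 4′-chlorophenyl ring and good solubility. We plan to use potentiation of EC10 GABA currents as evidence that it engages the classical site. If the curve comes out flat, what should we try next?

Remember that you're reading one process through a measurement that includes others, which can drag it towards zero. In movement research, fitting early learning trials together with settled ones similarly understates how strongly people correct errors.

Your scaffold might potentiate at the classical site while inhibiting elsewhere, as some 4′-chloro compounds probably do, so you could abandon a real binder. Going straight to diazepam competition won't settle it, since inhibition elsewhere resembles antagonism.

First repeat the full 1–3000 nM curve with 3 µM flumazenil blocking the classical site. Use at least four independent experiments and time-matched controls. A concentration-dependent fall below the GABA-plus-flumazenil response would point to opposing actions. If both curves are flat, then use diazepam competition to look for silent binding.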